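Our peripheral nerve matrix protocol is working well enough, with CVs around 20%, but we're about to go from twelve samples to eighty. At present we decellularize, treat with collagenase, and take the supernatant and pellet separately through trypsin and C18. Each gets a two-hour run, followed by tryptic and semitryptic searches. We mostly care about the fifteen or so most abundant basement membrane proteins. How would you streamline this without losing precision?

I'd combine the supernatant and pellet into one digest and run it once on a 30 to 45 minute gradient. That takes you from 320 hours of gradient time to 40 to 60, and fifteen abundant proteins rarely need more depth.

- Keep decellularization and collagenase unchanged, since they determine what you recover. Afterwards, denature, reduce, alkylate and digest everything in the same tube, spinning only before cleanup.
- Move C18 to a 96-well plate, and check its capacity, because the combined digest carries all the collagen fragments.
- Use scheduled PRM with three or four reliable peptides per protein, chosen from your existing data. Aim for at least eight to ten points across each peak. DIA is the better choice if you may want other proteins later.
- Drop routine semitryptic searching. Build a library once from your twelve samples and extract the same peptides in Skyline. Favor fully tryptic peptides, using the NC1 domains for collagen IV because they survive collagenase.
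- Prepare four batches of twenty with groups balanced across them, using single enzyme lots. Include an aliquot of pooled tissue homogenate in each batch, and inject a pooled digest every eight to ten runs, so you can separate preparation variation from instrument drift.
- Add retention time standards and, if affordable, heavy peptides for the proteins that matter most. These correct for instrument variation, though not for digestion.

Before committing, split one homogenate into ten aliquots and run five by each method. Switch if CVs stay at or below 20% and a few existing samples with known differences still show them. A consistent shift in signal is fine, but don't merge old and new results without rerunning the originals.

The main risk is that collagen fragments from the supernatant suppress your targets on the shorter gradient. If that happens, try 60 minutes first, then fall back to two short runs. Only discard a fraction if your existing data show it holds a consistently small share of every target.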